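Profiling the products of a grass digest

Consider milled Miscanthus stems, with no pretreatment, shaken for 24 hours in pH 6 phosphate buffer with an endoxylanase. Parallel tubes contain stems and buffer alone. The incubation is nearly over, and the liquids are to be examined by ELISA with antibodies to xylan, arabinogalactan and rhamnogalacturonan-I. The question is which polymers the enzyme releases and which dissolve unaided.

Much of the soluble arabinogalactan and rhamnogalacturonan-I signal from un-pretreated grass can vanish after only 5 minutes at 95 °C, probably because protein-bound glycans precipitate. Boiling samples and controls alike merely hides this loss. Instead, ice the digests for 5 minutes, spin them at 4,000 × g for 15 minutes at 4 °C, filter them cold through low-binding 0.2 µm membranes and snap-freeze aliquots for storage at −80 °C. The size of the loss is poorly established, so compare heated and unheated enzyme-free controls, and use heat only where they agree.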